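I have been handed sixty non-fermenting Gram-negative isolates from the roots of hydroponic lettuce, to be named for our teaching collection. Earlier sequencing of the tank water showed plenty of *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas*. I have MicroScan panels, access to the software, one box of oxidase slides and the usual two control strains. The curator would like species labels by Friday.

My labels will depend partly on those slides, because the oxidase entry goes into the biotype. Some isolates could be *S. maltophilia*, whose reading can vary by product. One positive could give me a different non-fermenter with every well correct, and my two clear-cut controls would never warn me.

So I need a second manufacturer's reagent and about ten confirmed *S. maltophilia* strains. I'll test those and the controls with both products, from the same overnight blood agar plates, timing each as directed. Whichever reads the strains negative and still detects the positive control gets the final say.

If my slides give unexpected positives, I'll check all their positive root isolates with the other reagent. Another slide would only repeat the bias. I'll note both results and rerun changed codes without touching the well readings. Anything positive on both stays positive, since such strains do occur.

The evidence is slim, and I don't know that it carries over to root isolates. I'll count the disagreements myself and put the brands and lots in the catalogue.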